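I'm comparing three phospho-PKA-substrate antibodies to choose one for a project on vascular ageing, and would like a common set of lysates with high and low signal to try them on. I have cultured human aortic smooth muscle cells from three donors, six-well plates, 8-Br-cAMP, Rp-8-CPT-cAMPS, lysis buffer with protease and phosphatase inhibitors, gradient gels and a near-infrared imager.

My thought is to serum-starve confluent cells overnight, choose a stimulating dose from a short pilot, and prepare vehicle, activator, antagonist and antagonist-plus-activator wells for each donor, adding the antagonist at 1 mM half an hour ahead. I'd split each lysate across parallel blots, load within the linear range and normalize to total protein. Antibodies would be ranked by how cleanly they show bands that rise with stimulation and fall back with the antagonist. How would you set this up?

Your design depends on the analogues entering the cells and moving PKA activity in opposite directions, and both should do so in cultured aortic smooth muscle. 8-Br-cAMP crosses membranes modestly, but the pilot will reveal how much you need. Rp-8-CPT-cAMPS is more lipophilic, and 1 mM with a half-hour head start gives it a reasonable chance of competing at the regulatory subunits. Reversal could be incomplete, although a partial fall would still be informative because every antibody sees the same material.

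The complication particular to smooth muscle is PKG, which can be activated by high concentrations of cAMP analogues and phosphorylates a similar motif. A millimolar antagonist may not be perfectly selective either. That would matter if you were assigning individual bands to PKA, but a motif antibody cannot tell which kinase placed a phosphate anyway. Your comparison only needs lysates with high and low phosphorylation of that motif.

Basal signal from Akt and related kinases could reduce the contrast, but overnight starvation should quieten it, and an antibody dominated by unresponsive bands will rightly rank lower. The antagonist-only wells will expose any unexpected stimulation by that compound. Donors may differ in response, yet splitting each lysate keeps those differences from being mistaken for antibody performance. Total-protein normalization and linear-range loading deal with the main variation between blots, while your inhibitors protect the signal after lysis.

I would set it up as you propose. Choose the dose from the pilot, prepare the four conditions for each donor, and take forward the antibody whose bands rise and fall most cleanly across all three.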